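You can load a soluble protein into extracellular vesicles by joining it to the anchor CD63 through a self-cleaving NS3 protease cassette. The obvious plan is to block the protease with asunaprevir during production, then purify and warm the vesicles to release the cargo. That plan leaves the cargo tethered.

With Cre as cargo in suspension 293 cells, vesicles made under asunaprevir show intact fusion and barely any cleaved cargo on western blots. Vesicles made without it yield cleaved cargo alongside some remaining fusion. Warming either kind after isolation, for 24 or 72 hours at 22 or 37°C, releases no appreciable extra cargo.

One possible explanation for drug-free loading is that cleavage is slow enough for intact fusion to reach forming vesicles and be cut there. Cutting could instead happen during isolation or sample lysis, so a cleaved band does not prove that cargo is free inside intact vesicles. Why cleavage stalls after isolation is unknown. Retained drug cannot be the whole reason, because drug-free vesicles stall too.

Produce without asunaprevir and skip the warming. A workable recipe is to transfect cells in serum-free medium, harvest at 48 hours, and isolate at 4°C by differential centrifugation, iodixanol flotation and a PBS wash. Use the vesicles fresh or store them at −80°C.

Blot cells and vesicles for the cargo. Cleaved Cre runs near 38 kDa and the NS3 fusion near 100 kDa. Include a small culture given 3 µM asunaprevir to mark the fusion, and one expressing unanchored cargo. Unanchored Cre appears in cells but not vesicles; if yours appears in both, suspect passive loading or contamination. Cargo that resists proteinase K unless detergent is added is enclosed, but this test does not show when it was cut.

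For more cleaved Cre, replace the cassette with the C1A/S155D DnaB mini-intein, which also gains nothing from warming. Test delivery separately: intein-loaded vesicles give Cre activity in cultured reporter cells with the endosomal escape enhancer chloroquine, and not without it. About 50 µM works, but check toxicity in your cells. Delivery from NS3 vesicles is not established.

Nor is it established how other cargoes, other producer lines or drug withdrawal before harvest affect release. Whatever your system, compare equal amounts of vesicles made with and without drug, before and after warming. Use drug or warming only if it gives more cleaved cargo than drug-free, unwarmed vesicles. Otherwise omit both, and switch to the intein if cleaved cargo is scarce.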